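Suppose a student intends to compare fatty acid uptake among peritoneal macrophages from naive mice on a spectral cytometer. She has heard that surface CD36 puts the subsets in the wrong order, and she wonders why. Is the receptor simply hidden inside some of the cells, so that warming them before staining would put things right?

The reversal occurs whichever cytometer reads the stain. MHCII+CD206+ macrophages display less CD36 than F4/80-high residents while taking up more of the fluorescent fatty acid BODIPY C16 ex vivo. An internal store is one possible cause, and uptake that bypasses CD36 is another. Surface CD36 on the MHCII+ cells appears to climb within 20 minutes at 37 °C, but warming has not been shown to repair the ranking. Measuring uptake works under either explanation. Incubate the cells with BODIPY C16 for 20 minutes at 37 °C, subtract each subset's dye-free background, and rank the subsets within each mouse.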